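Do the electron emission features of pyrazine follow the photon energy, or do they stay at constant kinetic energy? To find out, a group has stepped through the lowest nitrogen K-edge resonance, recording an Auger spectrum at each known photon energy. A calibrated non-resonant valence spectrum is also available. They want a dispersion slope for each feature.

Slopes obtained by pinning the first visible peak to the adiabatic energy can be spurious. Core-excited nuclear motion redistributes vibrational intensity, so that peak may carry vibrational energy ε. Its true kinetic energy is hν − BE_origin − ε. Calling it the origin raises the axis by ε, and because ε varies with hν, every slope is biased.

A band with an unchanged envelope avoids this term. Therefore overlay each isolated valence band on its non-resonant counterpart at every step, and choose the least changed, however broad. From its peak's non-resonant binding energy and measured resonant position, calculate Δ = hν − BE_ref − KE_ref. Add Δ before fitting slopes.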